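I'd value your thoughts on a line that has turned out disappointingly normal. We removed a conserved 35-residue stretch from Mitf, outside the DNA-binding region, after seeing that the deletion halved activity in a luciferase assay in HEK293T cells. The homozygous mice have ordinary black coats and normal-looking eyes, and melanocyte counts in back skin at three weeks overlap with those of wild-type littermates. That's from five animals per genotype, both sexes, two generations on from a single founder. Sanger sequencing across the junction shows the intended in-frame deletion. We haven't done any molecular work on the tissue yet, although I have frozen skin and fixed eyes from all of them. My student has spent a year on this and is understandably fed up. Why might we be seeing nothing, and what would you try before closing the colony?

Most likely the deletion is mild and the mice have Mitf activity to spare. Null heterozygotes look nearly normal, so halved activity could easily be invisible. HEK293T reporters may also exaggerate the defect. Less likely, the deletion raises Mitf levels, and extra protein offsets its weakness.

1. Cross to a Mitf loss-of-function allele, such as mi-vga9, and compare deletion/null with wild-type/null littermates for spotting, pigmentation and eye size. This is the best test, since one copy cuts into both spare activity and any excess protein.
2. Meanwhile, sequence skin cDNA to check splicing, and measure Mitf-M, Tyr, Dct and Pmel. Compare Mitf protein per melanocyte too, using an antibody against a retained region. Raised Mitf would suggest compensation, though hair-cycle stage can confound this.
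3. Section the eyes for RPE and choroidal pigmentation.
4. Age a few mice, or depilate a patch, to look for greying.

If these are negative, freeze sperm and close the colony. Your student can still report that a conserved region is largely dispensable.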